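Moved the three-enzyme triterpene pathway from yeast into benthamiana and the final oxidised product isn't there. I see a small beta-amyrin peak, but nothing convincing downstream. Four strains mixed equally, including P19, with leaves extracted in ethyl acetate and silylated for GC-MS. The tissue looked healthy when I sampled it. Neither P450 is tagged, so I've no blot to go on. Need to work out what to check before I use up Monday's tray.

My best bet is too little beta-amyrin reaching the P450s, so I'd add a truncated HMG-CoA reductase (tHMGR) strain on Monday if one is available. It often boosts triterpene yields severalfold. A small precursor peak could also mean that it's being consumed, so I'd check these in order.

1. Supply may be limiting. Compare the synthase alone with the full mix. If beta-amyrin is low in both, add tHMGR and harvest at five to seven days.

2. The first P450 may be inactive or poorly expressed. Suspect this if adding it neither lowers beta-amyrin nor gives an intermediate. Before Monday, sequence both P450 plasmids, confirm them in Agrobacterium by PCR, and look for yeast leftovers such as altered membrane anchors or yeast-optimised codons. Native plant sequences are the safer choice. The leaf's own reductase usually suffices, so adding one comes later.

3. The product may be conjugated. Benthamiana can glycosylate oxidised triterpenes, and ethyl acetate extraction followed by GC-MS would miss those. Suspect this if beta-amyrin falls with nothing replacing it. Extract leftover tissue in 80% methanol for LC-MS, or acid hydrolyse it and repeat the GC-MS, treating a standard alongside to catch artefacts.

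4. The method may be missing it. Spike your yeast extract or a standard into control leaf and take it through the preparation. Dry thoroughly, use fresh silylating reagent at about 70 °C for 30 minutes, and search extracted ions over a run long enough for late peaks. This needs no new plants, so do it first.

On Monday, infiltrate P19 alone, the synthase, the synthase with each P450 separately, and the full pathway, with P19 throughout and tHMGR in the pathway mixes. Keep each strain at OD600 0.2, balance with empty vector, and use at least three plants each, plus a GFP patch. Freeze spare tissue. If one step still stalls, check its transcript by RT-PCR and tag that P450 at the C-terminus, away from the membrane anchor.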